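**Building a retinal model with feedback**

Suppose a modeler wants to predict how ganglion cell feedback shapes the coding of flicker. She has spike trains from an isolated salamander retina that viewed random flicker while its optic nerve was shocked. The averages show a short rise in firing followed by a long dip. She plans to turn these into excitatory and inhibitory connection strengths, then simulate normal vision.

Such records arise when many axons are driven at once, which recruits circuits but may also alter the cells' own excitability. Converting the whole rise into a connection strength could therefore greatly exaggerate coupling, even if the cells lack antidromic spikes and bath shocks are ineffective.

Before assigning weights, record the same cells in 100 µM meclofenamic acid and assess rise and dip independently. Expect this gap-junction blocker to remove the dip, confirming its action, and to leave the rise. Represent any surviving rise as a shock-dependent term, and omit it when simulating normal vision. Model the dip as feedback through coupled amacrine cells if it also yields to a separate application of 100 µM picrotoxin with 1 µM strychnine.

At each delay, fit spike probability against the filtered stimulus g as P = a + (b − a)/(1 + exp(−(g − h)/s)), with all four parameters free. Higher a indicates nonspecific firing, while lower b indicates reduced gain.

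The excitability explanation is indirect, so check how much the predictions change when some excitatory feedback is retained.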